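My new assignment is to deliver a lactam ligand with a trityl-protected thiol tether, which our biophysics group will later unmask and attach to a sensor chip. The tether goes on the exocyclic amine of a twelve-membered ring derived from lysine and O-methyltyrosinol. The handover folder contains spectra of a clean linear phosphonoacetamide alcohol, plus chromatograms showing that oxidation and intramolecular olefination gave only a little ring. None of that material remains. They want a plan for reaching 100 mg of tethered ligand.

The tether is one easy coupling, so delivery really depends on the ring closure. With both amides secondary, I should expect to lose half or more there. A temporary 2,4-dimethoxybenzyl (Dmb) group can fix that, provided I put it on the lysine ε-nitrogen. The central amide is the tempting hinge, but it adjoins the aldehyde's α-carbon, and Dmb there can prevent closure outright. Crowding is the probable reason, though the evidence is slim. I will take a small portion through first.

1. I will reductively aminate Nα-Cbz-lysine using 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN in methanol, holding it at 40 °C overnight and collecting the solid. This fixes the Dmb position, so it must precede acylation. I am choosing Cbz because Boc closes less well.
2. I will acylate that secondary amine in aqueous dioxane with Na₂CO₃ and 2 equivalents of diethylphosphonoacetyl imidazolide.
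3. PyAOP and DIPEA will join the acid to O-methyltyrosinol, whose hydroxyl can stay free.
4. The alcohol gets 1.2 equivalents of Dess–Martin periodinane in dichloromethane for 90 minutes, followed by thiosulfate and bicarbonate washes.
5. Over two hours, I will add the crude aldehyde to 2.2 equivalents of Zn(OTf)₂, 1.2 of TMEDA and 4 of triethylamine in THF, reaching about 5 mM. It then stirs overnight at room temperature.
6. I will distinguish monomer from dimer by mass spectrometry and confirm the E-alkene by a coupling near 15 Hz. Lingering aldehyde would make me suspect crowding and recheck where Dmb sits.
7. Both protecting groups come off in 9:1 TFA/thioanisole at 50 °C over four hours. Aqueous TFA with triisopropylsilane would leave traces of a stubborn N-benzyl impurity.
8. I will couple the tether to the freed amine last, because its trityl group is acid-sensitive.

Everything stays in solution, since dimerization competes on resin. The pilot yield will tell me how much lysine to commit for 100 mg.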